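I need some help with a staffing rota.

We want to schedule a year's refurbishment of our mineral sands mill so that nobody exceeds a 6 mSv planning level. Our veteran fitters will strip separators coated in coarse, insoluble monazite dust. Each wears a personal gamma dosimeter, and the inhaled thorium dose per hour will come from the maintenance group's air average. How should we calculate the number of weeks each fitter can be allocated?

External radiation is the usual concern around monazite, but your personal dosimeters already account for it.

The weaker term is the one borrowed from a group and never confirmed in an individual. If you spend an allowance at an underestimated rate, it runs out while the ledger still shows a balance.

For mineral sands workers, urine or lung measurements can point to thorium intakes three to four times those recorded from air. The reasons probably include missed coarse particles, unequal exposure within groups and harder breathing. Your rota could therefore overrun the planning level without showing it.

Keep the allocations provisional while you test the air records against the veterans themselves. Where signals should be detectable, take several 24-hour urines each, because one is uncertain by a factor of about 1.6. Subtract unexposed controls, infer intake with Type S modelling, and compare over each fitter's whole service. This checks past estimates and won't track weekly doses. For the refurbishment, use repeated personal sampling with a head validated for that dust, and 1.7 m³/h for heavy stripping. Investigate persistent disagreement and reassess that fitter's intake before fixing the weeks.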